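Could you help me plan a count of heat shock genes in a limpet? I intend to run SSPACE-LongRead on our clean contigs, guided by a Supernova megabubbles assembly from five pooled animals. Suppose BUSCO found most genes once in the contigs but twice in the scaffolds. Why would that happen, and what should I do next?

That pattern suggests false duplication, which this pipeline is known to produce in a weevil. Megabubbles stores alternative haplotypes together. Scaffolding probably turns them into separate loci, although the merging itself might create copies.

For your limpet, sequence one animal and adopt one pseudohap2 file as the reference. Check for leftover alleles using BUSCO duplication, half-depth regions and length above that animal's k-mer estimate. If you find them, run Purge Haplotigs. Recheck after purging or any scaffolding, and count genes on the version that passes.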